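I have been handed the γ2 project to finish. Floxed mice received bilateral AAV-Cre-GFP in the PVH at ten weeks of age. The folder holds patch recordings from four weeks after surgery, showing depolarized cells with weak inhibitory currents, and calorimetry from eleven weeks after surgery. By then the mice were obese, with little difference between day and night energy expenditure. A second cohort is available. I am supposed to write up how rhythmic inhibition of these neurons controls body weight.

The weight is going the wrong way. Acutely exciting the PVH suppresses eating, while destroying it gives obesity and flat rhythms. My recordings precede the calorimetry by seven weeks, and adult γ2 deletion can kill these cells by weeks eight to twelve. I may be looking at a lesion, although living but unresponsive neurons could produce the same picture.

I will split the second cohort for histology at four, eight and twelve weeks, adding wild types given the same Cre virus. I need cleaved caspase-3 and NeuN counts, since finding healthy green cells only tells me about survivors. Early calorimetry will show whether the rhythm fades before cells do. The evidence for this degeneration is mostly qualitative, so I want our own timeline.

For the actual question, I will cross in Rosa26 lox-stop-lox γ2 and give Cre to adults, avoiding developmental compensation. I must see level, near-normal protein at four clock times, retained currents with no day–night difference, and intact neurons at the end. Until then, I cannot credit the obesity to rhythmic inhibition.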